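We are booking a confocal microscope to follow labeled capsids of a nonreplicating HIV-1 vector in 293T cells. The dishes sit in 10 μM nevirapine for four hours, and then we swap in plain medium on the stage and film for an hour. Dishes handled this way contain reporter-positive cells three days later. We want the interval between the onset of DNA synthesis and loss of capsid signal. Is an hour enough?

Timing from the swap could count continued inhibition as part of your interval. Synthesis may barely rise for hours, and expression on day three cannot date its restart. Evidence here is limited, so check before booking.

Prepare untreated, pulsed and continuously drugged dishes with identical swaps. Measure early and late cDNA at the swap, hourly and next day, against one untreated reference. Use the swap as time zero only if pulsed dishes promptly outpace drugged ones and approach the initial untreated slope. Otherwise, retest with less drug, shorter exposure or extra washes.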